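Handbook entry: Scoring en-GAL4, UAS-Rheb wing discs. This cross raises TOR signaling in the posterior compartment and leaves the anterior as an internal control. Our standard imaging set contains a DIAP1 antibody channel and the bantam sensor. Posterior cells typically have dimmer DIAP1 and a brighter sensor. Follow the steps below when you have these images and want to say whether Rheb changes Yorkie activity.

1. Measure fj-lacZ, ex-lacZ and a minimal Yorkie-responsive diap1 reporter first. High TOR can lower DIAP1 and bantam together without detectably reducing Yorkie activity.
2. Include Yorkie knockdown to prove the reporters can fall, because evidence for that independence is limited.
3. Never substitute localization or phosphorylation. Under TOR inhibition, pouch Yorkie becomes more nuclear and less phosphorylated while binding and output decline.
4. Resolve conflicts by chromatin immunoprecipitation, which measures enhancer occupancy. Claim inhibition only when reporters fall, ideally with occupancy.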